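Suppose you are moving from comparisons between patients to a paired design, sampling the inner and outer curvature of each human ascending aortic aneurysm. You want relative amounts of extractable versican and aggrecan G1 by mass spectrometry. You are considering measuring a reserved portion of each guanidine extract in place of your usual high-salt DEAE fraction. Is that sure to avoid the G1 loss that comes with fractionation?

Yes. The reserved portion never passes through the column, and in this tissue it gives more G1 signal for both proteins. It measures total extractable G1, at the cost of forgoing enrichment of large versican, biglycan, decorin and lumican.

Without it, you under-represent G1 even when proteoglycan enrichment looks good. The salt gradient parts versikine, the cleaved G1 fragment of versican, from the high-salt fraction. Aggrecan's shortfall probably has the same cause. Pairing does not cancel the error, because two sites in one aorta may differ in cleavage, and the more heavily cleaved site can appear to hold less protein.

Dialyse each site's extract into 20 mM HEPES, 150 mM NaCl, pH 7.5, and withdraw the portion before chromatography. Deglycosylate it, add trypsin at 1:10 enzyme to protein, and incubate overnight at 37 °C. Group peptide intensities into 50-residue bins, and list domains beside protein totals, which can conceal a G1 deficit. Calculate each patient's outer-to-inner G1 ratio from the two unfractionated portions.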